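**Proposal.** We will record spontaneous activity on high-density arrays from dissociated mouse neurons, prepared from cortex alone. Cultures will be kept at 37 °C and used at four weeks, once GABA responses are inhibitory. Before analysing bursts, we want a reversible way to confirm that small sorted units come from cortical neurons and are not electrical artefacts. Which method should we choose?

**Review.** Muscimol is the obvious choice, and the usual worry that it excites immature neurons is answered by your cultures' inhibitory GABA responses.

Assigning identity by suppression does invite another error, in which a blocker quiets a linked population that is then mistaken for its target. In intact cortex, muscimol can reduce thalamic axon firing by about 80%, so those axons get labelled cortical. Labs disagree about this, and it should be checked in animal recordings.

That mistake requires thalamic axons, however, and your dishes contain no thalamic neurons. Even an axonal spike here comes from a cortical cell.

Use the standard procedure. Record a baseline, apply vehicle, add muscimol to the bath, and wash it out. Units that fall silent with the drug and return afterwards can be accepted as cortical.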